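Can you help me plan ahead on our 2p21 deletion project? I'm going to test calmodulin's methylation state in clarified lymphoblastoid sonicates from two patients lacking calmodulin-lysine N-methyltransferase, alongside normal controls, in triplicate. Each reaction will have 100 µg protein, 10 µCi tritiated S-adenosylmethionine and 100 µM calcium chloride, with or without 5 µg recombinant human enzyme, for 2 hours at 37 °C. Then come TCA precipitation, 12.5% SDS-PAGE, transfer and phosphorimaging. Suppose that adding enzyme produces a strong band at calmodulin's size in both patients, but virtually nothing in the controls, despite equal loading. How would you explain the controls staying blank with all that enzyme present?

This assay measures sites still available for methylation. The enzyme transfers up to three methyl groups to lysine 115 of calmodulin, and tritium can be incorporated only where that lysine is not already fully modified. Trimethylation there is essentially stable, so existing methyl groups will not exchange with the label during the incubation.

If the eventual interpretation proved wrong despite equal loading and clean reactions without enzyme, the likeliest unchecked step would be identifying the band by position alone. Many proteins migrate near 17 kDa, including histones. An impostor, however, would have to be a good substrate for this highly selective enzyme, be abundant enough to give a strong band, and be available for labelling in both patients but not in controls. Calmodulin meets all those conditions, and would also have to remain unlabelled for another protein to explain the result. That is unlikely. Self-methylation of the added enzyme cannot explain it either, since that would appear near 36 kDa or above and in both groups.

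The other unseen possibility is that control lysates suppress the reaction, through an inhibitor or dilution of the label by endogenous S-adenosylmethionine. Turning a strong band into virtually nothing would require a very large difference between identically prepared extracts of the same cell type. Losing one methyltransferase is unlikely to alter metabolite pools that much.

The controls most likely stay blank because their own enzyme has already trimethylated nearly all their calmodulin in the living cells, leaving nothing for the recombinant enzyme to label, however much is added. Patient calmodulin has accumulated with that site unmethylated and readily accepts tritiated methyl groups. The result therefore indicates hypomethylated calmodulin in the patients, with no other enzyme compensating adequately, and near-complete methylation in the controls. Mass spectrometry could confirm the site and its occupancy, but the reading is sound as it stands.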